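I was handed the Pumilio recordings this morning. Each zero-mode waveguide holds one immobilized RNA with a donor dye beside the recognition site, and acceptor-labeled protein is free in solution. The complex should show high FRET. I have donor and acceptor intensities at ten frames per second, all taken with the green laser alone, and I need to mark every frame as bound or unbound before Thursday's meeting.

Above all, I must require a donor drop by scoring each frame as A × (D − D0)². Here A and D are the corrected acceptor and donor intensities, and D0 is the median of that RNA's unbound donor plateau. After removing donor blinks and bleaching, I will choose one threshold per trace, between baseline and clear events, and call everything above it bound.

Thresholding FRET efficiency would give me false events, because surface-stuck protein brightens the acceptor channel even with only green excitation. It leaves the donor unchanged, so my score stays near zero.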